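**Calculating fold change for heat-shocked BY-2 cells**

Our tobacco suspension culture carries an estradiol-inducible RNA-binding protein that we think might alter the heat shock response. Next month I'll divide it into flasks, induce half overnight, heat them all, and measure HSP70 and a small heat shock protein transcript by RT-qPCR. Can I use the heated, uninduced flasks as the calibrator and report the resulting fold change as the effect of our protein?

That fold change would include anything the inducer does to the cells directly. Estradiol is known to reduce stress marker induction by itself in one setting, the unfolded protein response of Arabidopsis seedlings that accumulate MEcPP. Whether heated tobacco cells behave similarly is an open question, but a few extra flasks will take care of it.

Grow untransformed BY-2 cells beside your line at the same culture age. Divide each culture between estradiol and an equal amount of DMSO, with independent replicate flasks, and heat everything together.

Work out reference Ct minus target Ct for every flask. For each culture, subtract the DMSO average from the estradiol average. Call that shift T in the transgenic cells and P in the parental cells. As long as estradiol's direct effect is the same in both, the fold change due to the construct is 2^(T − P). This includes activation of the inducible system itself, which empty-vector cells would let you separate out.

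Test T − P as the culture × estradiol interaction in a two-way ANOVA, and report that corrected fold change with its confidence interval.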